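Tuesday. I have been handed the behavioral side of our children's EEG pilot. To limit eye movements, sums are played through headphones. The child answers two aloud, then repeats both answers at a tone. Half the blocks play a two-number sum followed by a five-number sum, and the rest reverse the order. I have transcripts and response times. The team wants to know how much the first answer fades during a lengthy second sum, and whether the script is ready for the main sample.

A quick subtraction between block types would probably understate the fading, and might even suggest that waiting helps. The first answer waits longer only when its own sum was short. Children recall multi-step answers worse, although their calculation precedes the wait, so I would be measuring forgetting minus that whole cost.

Can a covariate rescue the pilot? It cannot, because at position one, own length completely determines later length. Borrowing position two would bring in position differences.

So I need short-short and long-long trials too, with orders counterbalanced across sessions. I will score against whatever the child first said. For first answers, I will compare short-short with short-long, and long-short with long-long. Each pair changes only what follows.

Then I will fit logit(probability correct) = child intercept + session + b × first sum long + d × second sum long, needing no position term for first answers alone. That gives me our own estimate of the cost, b. I will check d in each session and report it as delay and interference combined.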